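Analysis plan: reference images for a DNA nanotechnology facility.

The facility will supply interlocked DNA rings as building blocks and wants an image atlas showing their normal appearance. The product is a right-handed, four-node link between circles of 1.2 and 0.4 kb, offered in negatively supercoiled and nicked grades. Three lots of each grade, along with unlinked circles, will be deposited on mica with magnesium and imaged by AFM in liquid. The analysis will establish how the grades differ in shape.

The primary outcome will be the clustered fraction, which we predict to be higher in the nicked grade. Equating compactness with supercoiling could reverse the atlas labels. Adsorption with Mg²⁺ removes most plectonemic crossings from small circles. The right-handed link also induces positive writhe, allowing a nicked large circle to form a loop encircled by its partner. Negative supercoiling works against this loop.

We will first count self-crossings in nicked and supercoiled unlinked circles. The prediction will apply only if the supercoiled controls retain few plectonemes.

Scorers blind to grade will then use crossing regions and their outgoing branches to label every catenane as open, taut, bow-tie, clustered or unclassified. For each lot, we will divide the clustered count by the total, including untraceable molecules. Topology will be assessed separately where crossings are resolved.

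Support for this direction comes from a single similar geometry, and its mechanism is not independently confirmed. We will therefore verify each grade by gel and will not extend the atlas to left-handed links, much larger circles or stickier surfaces.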